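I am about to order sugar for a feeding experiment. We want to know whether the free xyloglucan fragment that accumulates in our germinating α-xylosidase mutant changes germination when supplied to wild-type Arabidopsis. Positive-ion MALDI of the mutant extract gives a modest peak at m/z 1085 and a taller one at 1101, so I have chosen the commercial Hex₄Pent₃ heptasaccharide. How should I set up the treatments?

Confirm the compound before ordering, since you could end up feeding the wrong one. Your taller peak might be a potassium adduct, but seeds like yours can contain abundant oxidized heptasaccharide, whose sodium adduct also appears at 1101.

Submit the extract for high-resolution negative-ion LC-MS/MS, requesting both 1061.341 and 1077.336. That 15.995 Da increment cannot come from metal exchange. Check whether 1077 loses 136 Da instead of the usual 120 Da, marking an oxidized reducing end. If so, test both forms as separate treatments, because the oxidized sugar's biological role is unknown.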